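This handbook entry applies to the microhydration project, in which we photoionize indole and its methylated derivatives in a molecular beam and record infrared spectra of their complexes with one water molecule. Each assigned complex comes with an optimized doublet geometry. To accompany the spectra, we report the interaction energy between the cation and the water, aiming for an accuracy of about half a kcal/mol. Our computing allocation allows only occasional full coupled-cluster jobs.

The dispersion energy of such a complex hardly depends on the reference determinant, whereas its Hartree–Fock interaction energy does. We use HFLD, which adds local coupled-cluster dispersion to Hartree–Fock, and choose the reference for each term separately.

1. Run unrestricted Hartree–Fock (UHF) on the complex and on each fragment in the full complex basis. This supplies the counterpoise correction.
2. Form ΔE_ref = E_UHF(complex) − ΣE_UHF(fragments). This is the decisive step. Using quasi-restricted orbital (QRO) or restricted open-shell (ROHF) energies looks more consistent, but tends to add several tenths of a kcal/mol of error for hydrated aromatic radical cations. Missing spin polarization is a possible, unproven cause. Do not switch because UHF performs badly in MP2, since that failure does not transfer.
3. Compute E_disp with QROs and report ΔE_ref + E_disp. Only this term needs a restricted determinant.
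4. Use TightPNO with TCutPNO = 10⁻⁸ and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ. Do not extrapolate the pair natural orbital space, because convergence is not smooth. Check the virtual orbital localization, which large diffuse basis sets can break in delocalized systems.
5. Read ⟨S²⟩ for both the complex and the bare cation. If either exceeds 0.75 by more than about 0.2, also compute ROHF and QRO totals, because strong contamination can make UHF the worst choice. That threshold rests on little evidence, so treat it as a warning.
6. Check one representative complex against canonical or DLPNO-CCSD(T), especially if the references disagree. This shows which one to trust for our compounds.
7. Inspect the local energy decomposition of the DLPNO-CCSD(T) interaction energy. If the nondispersive correlation term is large, use the full method. When correlation drives charge transfer, as in hemibonded radicals, HFLD can underbind by several kcal/mol with any reference.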